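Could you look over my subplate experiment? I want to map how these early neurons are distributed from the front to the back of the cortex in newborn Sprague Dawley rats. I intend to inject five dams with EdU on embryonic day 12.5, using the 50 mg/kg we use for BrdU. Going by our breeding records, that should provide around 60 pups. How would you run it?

Halve the dose. Litters get smaller once EdU exceeds 25 mg/kg, so your records would overestimate the yield at 50. A single 25 mg/kg injection on day 12.5 labels that day's neurons and keeps pup numbers near normal.

Start with two of the five dams, check live births against your records, and stain one newborn from each. Should the earliest-born cells look dim, optimize the click staining before reaching for more EdU. If the counts and signal look good, give the remaining three 25 mg/kg as well.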